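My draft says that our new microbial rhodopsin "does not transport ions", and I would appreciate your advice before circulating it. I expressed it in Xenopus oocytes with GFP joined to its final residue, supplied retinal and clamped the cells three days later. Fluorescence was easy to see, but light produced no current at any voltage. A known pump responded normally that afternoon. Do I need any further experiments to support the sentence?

Yes. A directly attached C-terminal tag, even a short epitope, can silence an active rhodopsin despite good expression. Write "undetermined" until you have recorded two more constructs beside your control in one oocyte batch.

Leave one untagged. Because poor delivery could silence that too, give the other an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) in place of any targeting peptide, and insert the Kir2.1 Golgi trafficking signal between rhodopsin and fluorophore. Evidence for this remedy is thin, so if both fail, test untagged protein in an independent assay.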